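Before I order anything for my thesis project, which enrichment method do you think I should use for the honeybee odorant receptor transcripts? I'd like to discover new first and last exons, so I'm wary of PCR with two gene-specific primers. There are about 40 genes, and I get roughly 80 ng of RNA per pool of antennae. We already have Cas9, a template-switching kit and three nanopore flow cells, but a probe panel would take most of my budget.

I'd use 5′ and 3′ RACE with your template-switching kit and sequence the products. Each reaction pairs one gene-specific primer with a universal one, so unknown ends are preserved, and 80 primers should cost only several hundred dollars.

1. Reverse transcribe about 50 ng of RNA per pool with a tailed oligo-dT and the template-switching oligo, then preamplify for 12 to 15 cycles. Use different handles at the two ends if your kit allows, to reduce background.
2. Design a reverse and a forward primer per gene in well-supported coding exons, so the 5′ and 3′ products overlap by a few hundred bases. Check specificity carefully, since many honeybee receptors are similar tandem duplicates.
3. Pilot four or five genes, with Orco as a positive control. Start with 20 to 25 cycles and three-minute extensions, adding a nested round for weak or messy products.
4. Scale up in groups of five to ten primers, keeping the two directions separate and abundant Orco on its own.
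5. Barcode by biological sample and sequence on one flow cell, washing the library with Short Fragment Buffer.

Truncated cDNA can mimic a new start, so look for the same start in independent pools, ideally with the extra untemplated G left by the cap. Discard 3′ ends at genomic A-rich stretches, which suggest internal priming.

The limitation is that RACE won't reliably tell you which first exon pairs with which last exon, so follow up with PCR between the new ends. Capture probes are worth the money if that pairing across all 40 genes is central to your thesis. I'd skip Cas9, because it needs micrograms of cDNA and still splits each transcript at the cut.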